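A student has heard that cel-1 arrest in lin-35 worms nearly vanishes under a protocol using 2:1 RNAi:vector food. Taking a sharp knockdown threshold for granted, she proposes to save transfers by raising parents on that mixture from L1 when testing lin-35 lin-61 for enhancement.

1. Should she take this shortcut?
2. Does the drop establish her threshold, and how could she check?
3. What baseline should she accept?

1. She should keep the whole protocol, including feeding the mixture to adult mothers for only 24 hours at 20°C. Starting at L1 risks saturating the assay again.

2. It does not. Dilution probably contributes, but briefer, later exposure may do much of the work. She can compare 100%, 67% and 25% cel-1 with vector on one schedule. A collapse between the first two indicates steepness.

3. About 5% is fine, since roughly half of the doubles still arrest under the full protocol. She should accept it and test the double beside both singles.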